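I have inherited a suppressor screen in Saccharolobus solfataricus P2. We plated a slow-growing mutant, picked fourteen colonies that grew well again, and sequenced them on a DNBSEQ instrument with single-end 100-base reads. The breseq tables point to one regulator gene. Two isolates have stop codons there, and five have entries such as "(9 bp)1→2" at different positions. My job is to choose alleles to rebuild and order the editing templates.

What catches my eye is the same duplication length at different positions, in an organism crowded with active insertion sequences. That looks like the target repeat an element creates when it lands. Our instrument's reads are too short to span an element, and internal reads would fit its other genomic copies, so breseq could show the repeat alone.

If I ordered templates adding nine bases, I might build functional proteins with three extra residues while the real suppressors carry a kilobase interruption. I could then wrongly dismiss the regulator.

I'll hold those five orders and mark the alleles as probable insertions. Without mates, I must rely on clipped read ends, looking for each flank running into an opposite end of one element. Reads containing both copies together, with unique sequence on either side, would establish a tandem repeat instead. Length alone is a clue of unknown reliability, so I'll also run flanking PCR beside the parent, with extension for several kilobases, and sequence both ends of enlarged products. Meanwhile, I can rebuild a stop allele.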